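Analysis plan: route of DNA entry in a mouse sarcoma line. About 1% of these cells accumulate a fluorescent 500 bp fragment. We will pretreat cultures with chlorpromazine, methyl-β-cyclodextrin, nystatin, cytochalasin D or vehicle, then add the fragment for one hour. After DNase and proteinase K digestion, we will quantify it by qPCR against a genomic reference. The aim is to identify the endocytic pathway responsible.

A condition will enter the pathway analysis only if leakage is small relative to the competent fraction. Inhibition acts on 1% of cells, whereas damage can admit DNA into any cell, raising the signal 5- to 30-fold despite digestion.

We will model the treated-to-control ratio as R ≈ r + kd/f, where r is the proportion of genuine uptake remaining. The competent fraction, f, will be counted after protease stripping, with confocal confirmation. The newly leaky fraction, d, will come from an impermeant dye present during DNA exposure. Probe brightness in leaky relative to competent cells will give k.

Each drug will be titrated in this line, because damage differs between cell types. To detect a halving, we will require kd/f below 0.1. Failing that, we will sort intact cells or substitute drugs. Large increases in signal or DNA-positive counts will be reported as probable damage, with the pathway untested. Assigning a route will require reproducible decreases with independent inhibitors.

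These safeguards are reasoned rather than validated, so we will also inspect treated cells microscopically.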